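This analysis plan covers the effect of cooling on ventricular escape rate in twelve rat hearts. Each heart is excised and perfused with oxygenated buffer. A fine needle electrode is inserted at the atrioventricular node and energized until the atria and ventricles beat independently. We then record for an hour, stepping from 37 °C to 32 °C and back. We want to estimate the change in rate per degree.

Escape rhythms arise when a nodal lesion leaves the ventricles to pace themselves. In survival surgery, energized needles tend to stick and cause fatal bleeding on withdrawal, which favors resting a polished 0.8 mm blunt tip between the fat pad and aorta. Labs differ on this, so check it before any survival work.

These hearts are isolated, however, so there is no animal to bleed to death. We will use the needle as planned, confirm dissociation at each temperature, fit a slope for each heart, and report the mean with its confidence interval.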